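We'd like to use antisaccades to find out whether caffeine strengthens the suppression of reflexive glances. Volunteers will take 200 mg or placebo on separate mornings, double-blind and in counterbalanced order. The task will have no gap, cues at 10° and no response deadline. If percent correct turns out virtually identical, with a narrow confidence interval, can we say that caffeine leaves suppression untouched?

Practice across visits would be most reviewers' first objection, but counterbalancing spreads it over both treatments.

What troubles me is that your treatment may alter when people respond as well as how well they perform at any given moment. An overall success rate weights each moment's accuracy by how often responses land there. Opposing changes can cancel, leaving a very precise null.

Caffeine might, for instance, speed recovery from the cue's attraction while also prompting earlier saccades. It might instead reduce lapses of the rule while deepening capture. Either could leave the percentage unmoved, and you would dismiss a real effect. Your result would establish only that overall accuracy on this task changes little. Nor could you diagnose the errors from latency alone, since reflex-like ones in unhurried tasks often occur at 160–250 ms, much like ordinary looks towards a cue.

To ask about suppression, compare the treatments at equal processing times. Tell volunteers to go when fixation disappears, give them 450 ms, and present the cue after a random gap of 0–350 ms. Gather several thousand trials per person and treatment, without discarding fast guesses, then plot accuracy against the delay from cue to saccade. A trough may appear near 100 ms, although labs have had mixed results, so check your placebo curves first. Compare the trough and the time at which accuracy regains 75%. Read lapses separately from each treatment's plateau, lengthening the deadline if it hasn't been reached by 300 ms.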